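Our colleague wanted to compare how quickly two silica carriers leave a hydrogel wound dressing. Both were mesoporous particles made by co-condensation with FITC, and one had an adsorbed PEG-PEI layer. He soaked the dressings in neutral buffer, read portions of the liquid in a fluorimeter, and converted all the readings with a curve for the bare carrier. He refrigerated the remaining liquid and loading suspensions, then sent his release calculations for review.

The shared curve probably understates release of the coated carrier. PEG-PEI can weaken its fluorescence by a factor of about 5 to 20, even while making the surface positive. Few data support those figures, so he should compare both stocks' blank-corrected signals at matched silica concentration and gain.

He should then prepare standards from each loading suspension in the soaking buffer. Rocking these, the blanks and the saved liquids overnight in 1 M NaOH will release the dye into common conditions. Fluorescence at 520 nm, excited at 490 nm, gives concentration as (signal − blank)/slope on each carrier's own curve.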